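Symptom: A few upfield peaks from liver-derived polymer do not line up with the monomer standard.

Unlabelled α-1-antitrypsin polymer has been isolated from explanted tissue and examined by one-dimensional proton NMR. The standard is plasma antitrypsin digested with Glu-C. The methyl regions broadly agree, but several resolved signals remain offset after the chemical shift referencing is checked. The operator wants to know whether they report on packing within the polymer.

Likely cause: The standard may be responsible. Glu-C cleaves at P5–P4, so sheet A receives a strand lacking four residues. Methyls near its base shift by up to roughly 0.3 ppm, mimicking subunit contacts.

Remedy: Remake the standard with chymotrypsin, which cleaves at P1–P1′.

1. Choose monomer matching the tissue polymer's variant and glycosylation. Allow plenty, since much will be trapped as covalent complex, and try a small digest first.
2. Incubate bovine chymotrypsin with antitrypsin at a 1:1.5 molar ratio overnight at 37 °C, then add serine protease inhibitors.
3. Separate by anion exchange in 20 mM Tris, pH 8.0, with 0–1 M NaCl. Keep fractions containing only free cleaved protein on SDS-PAGE.
4. Record both standards and the polymer in one buffer at one temperature, and inspect valines 145, 173, 311 and 321.

Interpretation: Offsets that disappear with the new standard came from strand length. Evidence for liver material rests on few peaks, so check every reporter you can resolve. Agreement supports an inserted subunit without establishing the linkage.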